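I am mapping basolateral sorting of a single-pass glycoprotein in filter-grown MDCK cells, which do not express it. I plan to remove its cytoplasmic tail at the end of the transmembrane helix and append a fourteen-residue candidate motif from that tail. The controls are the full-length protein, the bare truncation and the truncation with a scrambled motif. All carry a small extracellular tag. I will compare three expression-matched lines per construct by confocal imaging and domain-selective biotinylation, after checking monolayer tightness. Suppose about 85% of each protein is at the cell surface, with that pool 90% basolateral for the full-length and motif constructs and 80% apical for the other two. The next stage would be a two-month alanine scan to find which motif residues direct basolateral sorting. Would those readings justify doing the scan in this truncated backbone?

Cutting a protein at the end of its transmembrane helix can impair membrane anchoring or exit from the endoplasmic reticulum. If that happened, the polarity you measured might describe a small, unrepresentative fraction that escaped. With about 85% of every construct at the surface, that concern is small. The bare truncation travels well and is mostly apical, giving you a useful background against which to detect basolateral information.

Could the labelling create the contrast? Leaky junctions would let biotin reach both domains, and poorer access through the filter would understate the basolateral pool. You are checking tightness, however, and the constructs share an ectodomain and tag, so access should not reverse their apparent distributions. Confocal imaging gives a separate view of location. Three expression-matched lines make clonal peculiarities and saturated sorting machinery unlikely explanations, and there is no endogenous copy to pair with a truncated protein and carry it along.

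The scramble shows that adding fourteen residues of that composition is insufficient, so their order matters. Moving the motif does put it close to the membrane and at a free carboxyl terminus, where it might engage a partner differently than in the intact tail. Yet it comes from that tail and restores the full-length value of 90%, which makes its normal activity the simpler explanation. Your steady-state measurements also cannot separate direct delivery from selective recycling or retention, but you can identify the responsible residues before knowing the route.

For the scan itself, you have a range from about 20% to 90% basolateral, wide enough to reveal partial defects. The short backbone also has an advantage, because any redundant signals elsewhere in the native tail could conceal the effect of a substitution.

Those readings would justify the two months, and I would go ahead in the truncated backbone. I am fairly confident it will give an interpretable map. Once you have the few decisive substitutions, put them into the full-length protein before claiming that those residues are also necessary in the native tail.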